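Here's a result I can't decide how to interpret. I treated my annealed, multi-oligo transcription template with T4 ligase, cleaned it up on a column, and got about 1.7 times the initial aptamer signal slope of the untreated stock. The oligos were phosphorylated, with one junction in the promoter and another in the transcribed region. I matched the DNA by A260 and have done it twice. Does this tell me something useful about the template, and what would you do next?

It tells you the treated preparation is more active, but not yet that ligation is why. The column also removes salt and some free oligos, and A260 counts unassembled strands, so you may simply be adding more complete template. Sealing is plausible too, since a promoter nick can reduce initiation and ligation stabilizes weakly held pieces. Check which strand your promoter junction is on. At −12 in a T7 promoter, a nontemplate nick can roughly halve the rate, enough to explain your gain, while a template nick seems to cost little. Other positions may behave differently. A clean nick in the transcribed region is usually tolerated, especially on the nontemplate strand.

I'd split one annealed batch into untreated, mock ligated and ligated samples, giving the mock the same buffer, ATP and column. Compare triplicate slopes at two or three concentrations, say 10, 25 and 50 nM, to confirm that rate tracks template. Quantify by the full duplex band on native PAGE, since leftover ATP inflates A260, and check sealing on a denaturing gel.

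If the mock matches the ligated sample, cleanup explains the gain, and better strand stoichiometry or gel purification should reproduce it. If ligated still wins, phosphorylate just one junction at a time to find the nick that matters. My bet would be the promoter, if that nick is on the nontemplate strand. An RNA gel will also show whether ligation removes a truncated product.

If you just want more signal, keep ligating or order continuous strands. Leave the promoter junction unsealed if it needs to act as a switch, and for speed put it at −12 on the template strand.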